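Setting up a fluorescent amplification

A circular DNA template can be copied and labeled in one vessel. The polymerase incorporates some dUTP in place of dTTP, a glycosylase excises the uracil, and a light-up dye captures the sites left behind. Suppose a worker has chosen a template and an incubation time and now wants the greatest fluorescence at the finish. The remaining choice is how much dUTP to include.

The best proportion can depend on when fluorescence is measured. For M13mp18 in solution at 37 °C (1 mM dUTP plus dTTP, 50 µM CCVJ-1, 20 U/mL uracil-DNA glycosylase), higher proportions are brighter before about 100 minutes, whereas less than 2% is brighter in long reactions. Early readings therefore misidentify the best long-run recipe.

Other systems may or may not share this pattern. For these, monitor 0, 1, 10 and 100% dUTP at an unchanging pool size until the planned finish. Select the mixture that then stands highest, provided it clearly exceeds the dUTP-free control.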